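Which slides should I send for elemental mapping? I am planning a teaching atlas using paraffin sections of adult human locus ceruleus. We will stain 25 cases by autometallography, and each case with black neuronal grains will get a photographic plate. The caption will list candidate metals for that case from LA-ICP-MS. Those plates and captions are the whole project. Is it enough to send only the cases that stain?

Select the stained cases and map those, just as you propose. Your captions concern only cases with grains, so a map from an unstained donor could not change any of them.

Selecting by stain causes trouble when the aim is to find who carries silver, mercury or bismuth, or how many people do. In this tissue, about half or more of unstained cases show one of those metals on ablation, so such a survey needs both methods throughout. Your atlas makes no claim about the cases it leaves out.

Find the nucleus on each stained slide and have the same side mapped on an adjacent section. If a map shows none of the three, which can happen, say so in the caption. Keep your word "candidate", because even when only silver maps, the grains might hold mercury below the mapping limit. Calling them silver would take a silver-removal control, but listing possibilities does not. Go ahead and book instrument time for the stained cases alone.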